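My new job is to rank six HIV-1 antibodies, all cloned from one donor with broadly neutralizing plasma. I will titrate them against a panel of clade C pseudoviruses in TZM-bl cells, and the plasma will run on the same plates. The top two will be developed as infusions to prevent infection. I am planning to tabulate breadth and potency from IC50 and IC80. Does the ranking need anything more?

These cutoffs mislead when the aim is to explain a donor's plasma, since an antibody can follow the plasma's pattern while topping out below 50% inhibition. A 20% threshold reveals that activity.

But I am picking antibodies to prevent infection. One that stalls below half leaves most infection unblocked, so it deserves no credit for covering that virus, however closely it resembles the plasma.

I'll calculate the fraction of viruses with an IC50 and an IC80, compare the concentrations required, and put forward the two broadest and most potent antibodies.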